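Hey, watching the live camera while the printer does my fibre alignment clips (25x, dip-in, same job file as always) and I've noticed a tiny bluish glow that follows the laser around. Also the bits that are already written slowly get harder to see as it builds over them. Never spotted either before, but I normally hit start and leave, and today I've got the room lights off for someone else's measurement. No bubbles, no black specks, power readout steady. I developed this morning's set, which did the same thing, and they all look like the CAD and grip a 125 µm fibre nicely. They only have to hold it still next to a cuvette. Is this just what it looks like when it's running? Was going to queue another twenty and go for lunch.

Yes, that's what normal printing looks like, so queue the twenty and go for lunch.

- The bluish glow is fluorescence from the resin, usually its photoinitiator, excited by two-photon absorption at the focus. That's why it follows the laser, and it's easier to notice with the room lights off.
- The written parts fade because the focus moves on to each new layer, leaving earlier ones out of focus. Cured and liquid resin also have quite similar refractive indices, so there's little contrast to begin with.

The signs of trouble would be bubbles, dark spots, sudden bright flashes or pieces drifting about, and you haven't described any of those. Better still, this morning's set did the same thing and came out matching the CAD and gripping the fibre, which is the test that matters for these clips. There's no reason to change the power or speed.

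Before you leave, just check that the resin drop covers the whole area for twenty and that the job has found the interface and started the first clip. If they finish before you're back, they'll be fine sitting in the resin until you develop them. As someone is measuring in the dark, it's also worth dimming the monitor and asking when you can open the door again.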